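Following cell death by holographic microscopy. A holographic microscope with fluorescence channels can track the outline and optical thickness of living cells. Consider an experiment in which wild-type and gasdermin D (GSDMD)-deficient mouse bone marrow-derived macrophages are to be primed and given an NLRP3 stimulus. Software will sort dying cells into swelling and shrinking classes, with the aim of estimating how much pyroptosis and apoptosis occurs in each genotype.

Holographic images arise from the delay that light acquires in crossing a cell, so the software's classes describe physical form. That form depends on the stimulus. Two hours after nigericin, GSDMD-deficient macrophages can look swollen and necrotic despite strong cleavage of caspases 3 and 8. After ATP, they cleave the same enzymes but contract into apoptotic bodies. Wild-type cells swell with both, so even perfect segmentation can put the two genotypes in one class after nigericin.

Use 5 mM ATP for shape measurements. Because findings vary among laboratories, first run it beside 20 µM nigericin in both genotypes. Prime for three hours with 100 ng/mL LPS, adding a caspase-3/7 reporter and 0.1 µg/mL propidium iodide (PI) after the first hour. Leave some wells with LPS alone. Give others ATP with an NLRP3 inhibitor, as ATP can produce shrinkage and blebs without the inflammasome. Record for several hours from the moment of stimulation, or you may catch apoptotic cells only after they too have swollen and lysed.

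A positive reporter cannot validate the classes, because pyroptotic cells also light up. Its timing offers supporting evidence. Reporter and PI rise together in wild-type populations, whereas in knockouts the reporter is roughly an hour ahead with ATP and only slightly ahead with nigericin. Entry of the reporter into intact cells may be slow, so a small gap does not rule out apoptosis.

This pilot reveals whether shape depends on the trigger, without explaining why or establishing how nigericin-treated cells die. If the reporter stays dark with both triggers, examine priming and detection. If nigericin-treated knockouts contract and light up well ahead of PI, retain nigericin. If reporter-positive knockouts swell with nigericin and contract with ATP, and the inhibitor stops lasting fragmentation, run the analysis with ATP. In all remaining cases, classify death without the shape classes.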